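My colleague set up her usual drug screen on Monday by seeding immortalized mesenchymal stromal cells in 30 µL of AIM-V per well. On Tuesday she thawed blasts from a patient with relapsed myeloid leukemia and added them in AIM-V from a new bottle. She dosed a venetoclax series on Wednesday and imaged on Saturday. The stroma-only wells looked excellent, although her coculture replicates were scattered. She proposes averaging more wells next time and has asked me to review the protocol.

Approving a plate from its stroma-only wells and averaging away the scatter misses a failure specific to coculture. Leukemia cells added in fresh serum-free medium can detach the stroma, forming clumps that software cannot count. She should look for holes, clumps and low stromal counts in vehicle cocultures, and repeat the screen if detachment is strong.

The main change is to suspend the blasts in conditioned medium every time. Three days before thawing, she should rinse separate, 70% confluent stromal dishes with PBS and switch them to AIM-V. On thawing day, she should centrifuge that medium and use the supernatant immediately, undiluted. Gently adding 15 µL of suspension to the existing 30 µL gives one third conditioned medium, although these volumes are an untested scale-up from 1536-well plates. Dosing follows after 24 hours, and imaging 72 hours after that.

This reduces detachment without evidently shifting drug responses, but the size of the benefit is uncertain and some layers still fail. She should run several samples in both media and confirm that potencies agree wherever both layers hold.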